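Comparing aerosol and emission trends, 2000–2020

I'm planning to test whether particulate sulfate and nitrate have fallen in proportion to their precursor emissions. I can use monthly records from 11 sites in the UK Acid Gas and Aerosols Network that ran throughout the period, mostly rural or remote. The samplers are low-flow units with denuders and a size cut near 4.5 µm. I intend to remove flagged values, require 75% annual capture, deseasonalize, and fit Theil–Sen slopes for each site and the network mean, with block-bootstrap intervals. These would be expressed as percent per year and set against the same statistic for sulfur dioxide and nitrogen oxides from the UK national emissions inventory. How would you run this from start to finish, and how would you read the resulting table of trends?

Let's start with what reaches our filters. Some comes from mainland Europe, which would mislead us if emissions there had followed a very different course. But they also fell substantially, with sulfur dioxide falling faster than nitrogen oxides, as in the UK. Imports can explain part of a gap, particularly for nitrate in the southeast, but are unlikely to reverse the comparison.

We also collect some sea-salt sulfate, which ignores emission controls. A rough 0.1–0.2 µg/m³ matters at clean sites late in the record, so we subtract 0.25 times the sodium mass and report both versions.

Then we screen, apply the capture rule, check for steps at documented sampler changes, deseasonalize and fit as planned. We express concentrations and emissions against the same fitted baseline year, and bootstrap their slope difference, resampling the same time blocks across sites. A European emissions column provides a useful sensitivity check.

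The plan is sound. We should expect both aerosols to decline, sulfate faster than nitrate, and both probably more slowly than their precursors. We read a difference interval excluding zero as a departure from proportionality with UK emissions, and one spanning zero as unresolved. The table measures that gap, while attributing it to oxidants, ammonia availability or transport requires modelling.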